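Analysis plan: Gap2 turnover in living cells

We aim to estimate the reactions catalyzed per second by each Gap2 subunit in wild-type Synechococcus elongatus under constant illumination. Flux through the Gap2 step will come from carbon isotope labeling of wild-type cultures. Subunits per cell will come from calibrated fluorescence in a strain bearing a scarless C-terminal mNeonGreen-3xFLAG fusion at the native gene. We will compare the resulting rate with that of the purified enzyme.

**Rationale.** Flux and enzyme number must refer to the same strain. Under constant illumination, S. elongatus contains about half as much of this fusion as wild type contains of Gap2. Dividing wild-type flux by the fluorescence count would thus make each subunit look about twice as fast as it is. A good overall match between fluorescence and native abundance across proteins cannot exclude such an offset.

**Strain requirements.** We will count only in lines with the tag on all chromosome copies and no remaining marker. Intermediates whose cassette adds a terminator and a second mNeonGreen are typically brighter, possibly from something other than the fusion, and will be excluded.

**Abundance ratio.** This is the principal control. Independent cultures of each strain will be grown under the conditions used for labeling. Serially diluted lysates will be probed with an antibody to native Gap2, and bands in the linear range will be normalized to total protein. Prk will not serve as a reference, because tagging Gap2 also lowers this untagged partner. If no suitable antibody is available, we will quantify peptides present in both tagged and untagged Gap2 by mass spectrometry. We define R as the tagged level divided by the wild-type level.

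**Calculation.** With flux J in molecules per cell per second and tagged count T, the rate per subunit is J ÷ (T/R). If R is close to one, we will use J/T. Errors in J, T and R will be propagated together. The formula holds whatever causes the lower abundance, so we need not identify the mechanism.

**Reporting.** Progress reports written before R is available will give J/(2T) as a temporary value. Its interval will extend up to J/T, for no depletion, and well below J/(2T), for severe depletion. The final comparison with purified Gap2 will use the rate calculated from our measured R.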